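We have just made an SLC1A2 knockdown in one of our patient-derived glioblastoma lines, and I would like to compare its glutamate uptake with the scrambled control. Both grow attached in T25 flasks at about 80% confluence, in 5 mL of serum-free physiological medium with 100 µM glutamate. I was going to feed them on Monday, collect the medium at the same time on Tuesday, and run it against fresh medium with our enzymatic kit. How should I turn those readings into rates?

Move most of your sampling to the first 3 hours after Monday's feed. Cultures like yours can remove virtually all their glutamate in that time and then sit near zero for about 21 hours. Even a knockdown that halved uptake could finish by Monday evening. On Tuesday, both flasks would appear to have consumed 500 nmol, which is simply what you gave them, and you might wrongly conclude that the knockdown did nothing.

Clearance this fast has not been seen in every lab, so let the first run test it in your line.

1. Keep your usual confluence and 5 mL volume, and incubate flasks of medium alone beside the cultures.
2. Withdraw small aliquots, such as 50 µL, at 0, 0.5, 1, 2, 3, 6 and 24 hours. Measure cell protein in matched flasks on Monday.
3. Assay glutamate and correct for any drift in the cell-free flasks. Include glutamine if possible, as the cells may convert some glutamate and secrete the product.
4. Fit only the opening stretch where the concentration falls approximately linearly. Any interval ending at the kit's floor gives just a minimum rate.
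5. Confirm that several fitted readings are well clear of that floor, then refit without the last one. If there are too few or the slope shifts appreciably, repeat with earlier samples or more medium.
6. Calculate uptake in nmol per hour per mg as the fall in µM per hour, times 5 mL, divided by protein in mg. Compare knockdown and control on this value across independent cultures.
7. Divide the starting concentration by the hourly fall to estimate how long each feed lasts. Expect that duration to change roughly in proportion to medium volume per cell.

Keep Tuesday's sample to show whether any glutamate remains by the next feed. Using it for the control's rate could put you about eightfold or more too low.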